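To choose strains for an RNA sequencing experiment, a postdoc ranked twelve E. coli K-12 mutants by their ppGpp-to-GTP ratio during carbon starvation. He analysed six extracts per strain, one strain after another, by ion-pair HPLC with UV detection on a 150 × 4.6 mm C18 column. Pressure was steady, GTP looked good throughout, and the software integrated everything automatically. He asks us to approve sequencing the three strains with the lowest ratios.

Approval should wait, because the ranking may partly reflect run order. Within 30–50 injections, even on a column good for some 250, ppGpp can separate into overlapping sharp and flat components while GTP remains acceptable. Software that captures only the sharp one would make later strains look deficient. The size of that loss is unknown, so no correction factor can repair the table.

The likely culprit is a buildup of divalent metals, which ordinary solvents remove poorly. The evidence is indirect, but he can check his column by injecting a ppGpp standard before and after this treatment.

1. Verify that the column is rated for pH 8.
2. Pass 20 mL of 5% acetonitrile through it, followed by 20–30 mL of 50 mM EDTA, pH 8.0.
3. Follow at once with 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA.
4. Do the normal organic wash and restore the ion-pair reagent until retention is steady.

A peak that stays deformed calls for a search for column damage. Otherwise he should rerun the extracts in random order, washing about every 20–25 injections. He should track the standard's area, width and symmetry every ten, and wash sooner if they deteriorate.

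The lowest strains also pose a detection problem that washing may not solve. If extracts spiked at their expected levels cannot be quantified, he should keep C18 for GTP and move ppGpp to a strong anion-exchange column (5 µm, 150 × 4.6 mm). It runs isocratically at 1.5 mL/min in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile and detection at 252 nm. Peaks need confirming by spiking every 10–20 runs, and basal levels need about five OD600 units of cells.

Finally, the cells should have been rapidly filtered into cold acetic acid, and each nucleotide must be divided by its own recovery. He can find this by spiking frozen samples before extraction and calculating (spiked area − unspiked area) / pure standard area. Then he can choose his strains.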